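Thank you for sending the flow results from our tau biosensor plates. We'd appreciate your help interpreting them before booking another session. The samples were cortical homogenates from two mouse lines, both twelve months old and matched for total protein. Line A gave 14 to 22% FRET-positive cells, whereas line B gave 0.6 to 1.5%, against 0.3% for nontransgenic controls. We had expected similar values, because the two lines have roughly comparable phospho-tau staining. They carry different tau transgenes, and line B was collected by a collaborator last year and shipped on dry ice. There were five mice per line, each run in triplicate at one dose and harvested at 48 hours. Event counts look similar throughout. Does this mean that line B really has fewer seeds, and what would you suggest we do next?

Line B has much less seeding activity in this biosensor, but that doesn't yet mean it has fewer seeds. The gap is convincing with five mice per line, and B may well be weakly positive, though I'd check that against the spread of your controls using each mouse's mean.

My first suspicion is the transgene. Biosensors favour seeds that suit their own tau fragment, and the usual P301S 4R repeat domain line responds very well to P301S or P301L aggregates but can underreport other mutants or isoforms. Compare both transgenes with the reporter construct. If B is the poorer match, test it in cells expressing its own tau variant.

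Almost as plausible is that B contains less fibrillar tau. Phospho-tau antibodies such as AT8 also label nonfibrillar tau, so similar staining can hide very different seed loads. Before booking, I'd blot sarkosyl-insoluble fractions from both lines for total tau and stain sections with thioflavin S. Much less insoluble tau in B would support a real shortage of seeds, whereas similar amounts would point to reporter mismatch or less potent aggregates.

Handling comes third. Seeds tolerate freezing and dry ice well, but ask the collaborator about the region dissected, any fixative exposure and, if they made the homogenates, the buffer and spin. A hard spin can remove much of the activity.

For the next session, prepare both lines side by side and run five threefold dilutions, since one dose can't give a reliable fold difference. Include insoluble fractions matched for tau, plus line A spiked into B and into nontransgenic homogenate to check for inhibition. Keep a duplicate plate to 72 or 96 hours for slower seeds, and report integrated FRET density (percent positive multiplied by their median FRET intensity).

If B remains weak despite plentiful insoluble tau, try seeding primary neurons expressing its transgene before concluding that it seeds poorly.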